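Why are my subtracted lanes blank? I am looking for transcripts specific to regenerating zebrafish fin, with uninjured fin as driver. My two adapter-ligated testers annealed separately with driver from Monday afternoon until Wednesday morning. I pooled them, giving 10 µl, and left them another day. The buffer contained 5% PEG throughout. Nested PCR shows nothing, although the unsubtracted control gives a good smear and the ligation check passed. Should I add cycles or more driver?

The likeliest culprit is that long first incubation followed by a second in the same buffer. Your PCR needs duplexes with a different adapter on each strand, and those can only form after pooling. By Wednesday, so little single-stranded tester remained that annealing had almost stopped. Pouring two equally exhausted reactions together does not speed it up.

More driver will not help, since it carries no adapters. I would not rely on more cycles either, because the template may be below what you can practically detect.

Repeat the hybridizations, keeping the long first step for its better subtraction. This time, pool without reheating to denature and bring PEG to 15%, which raises the effective strand concentration. The stock volume is V × (target − current)/(stock − target), so your 10 µl needs about 2.9 µl of 50% PEG 8000. Leave it at 68 °C for 24 hours, then dilute, fill in and amplify.

If you cannot add PEG, cut the first step to about 8 hours and expect more background. Treat 18 hours as a rough danger line at constant PEG. It may differ for fin cDNA, so run a tube without the addition to check the diagnosis.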